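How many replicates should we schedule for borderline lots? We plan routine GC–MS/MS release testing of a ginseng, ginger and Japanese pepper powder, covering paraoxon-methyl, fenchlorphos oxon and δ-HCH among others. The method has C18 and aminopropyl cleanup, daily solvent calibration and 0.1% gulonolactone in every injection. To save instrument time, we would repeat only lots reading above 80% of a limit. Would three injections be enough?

Your retest window assumes that a compound responds equally in a messy sample and a clean standard. When the rest of a sample hampers detection, every replicate falls short together. Sequencing labs see a similar mismatch with USER II, which cuts adapter DNA nicely in buffer but poorly in a completed ligation, probably owing to carryover. With your herbal background, a lot at 140% of the limit could read 70% and never be repeated.

That is a realistic size for paraoxon-methyl and fenchlorphos oxon. Far from showing the usual oxon enhancement, they can read about half against solvent standards despite gulonolactone in both, with acceptable precision. Matrix plus protectant may be the culprit, although δ-HCH does better with protectant.

Spend your triplicates first on solvent standards, post-cleanup spikes and pre-extraction spikes, with and without gulonolactone. Require 70–120% apparent recovery and an RSD within 20% for each analyte. Until those two pass, treat them as not quantifiable and lower their trigger to roughly half the limit. Hold lots above that, and requantify by standard addition, verified with an independent spike at the limit.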